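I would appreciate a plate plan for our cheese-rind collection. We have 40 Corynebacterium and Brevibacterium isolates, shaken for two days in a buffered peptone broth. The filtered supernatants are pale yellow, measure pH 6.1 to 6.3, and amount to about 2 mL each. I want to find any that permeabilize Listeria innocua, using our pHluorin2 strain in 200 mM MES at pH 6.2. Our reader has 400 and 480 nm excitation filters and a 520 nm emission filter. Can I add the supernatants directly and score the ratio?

Yes, you can use them as they are. Direct addition causes trouble with sour, lactate-heavy cultures, roughly pH 4 to 4.5, which can erase the reporter's excitation peaks despite strong buffering and leave a meaningless ratio. Yours are within a tenth of a unit of the assay pH, so that cause is absent and the standard measurement with your two filters is appropriate.

1. Dispense 100 µL of buffered sensor suspension per well and add 100 µL of supernatant. Duplicates of all 40 isolates leave 16 wells for controls.
2. Use sterile peptone broth at the same pH as the intact reference, and that broth with nisin at a final 10 µg/mL as the fully permeabilized reference. Add known producer and non-producer supernatants at assay pH, and reserve wells for an antibiotic control.
3. After 30 minutes, read the emission through each excitation filter. Divide the 400 nm reading by the 480 nm reading to get R. Membrane damage lets the cytoplasm approach pH 6.2, so the nisin wells should lie clearly below the broth wells.
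4. Convert each value with percent intact = 100×(R − Rnisin)/(Rbroth − Rnisin), and shortlist isolates scoring 50% or less.
5. Follow with a growth test, since some antimicrobials leave the membrane whole. Remove 100 µL from each well to make room, add 100 µL of rich broth, and measure absorbance at 600 nm immediately and four hours later. Compare the gain with the untreated and antibiotic wells. Poor growth after a normal ratio points to another kind of inhibition.
6. Regrow the shortlisted isolates and repeat the assay with new supernatants at pH 6.2 before investing in purification.

An isolate that scores negative has shown no activity against this Listeria at half strength after growth in this broth. It could still be active in another medium or against another target.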